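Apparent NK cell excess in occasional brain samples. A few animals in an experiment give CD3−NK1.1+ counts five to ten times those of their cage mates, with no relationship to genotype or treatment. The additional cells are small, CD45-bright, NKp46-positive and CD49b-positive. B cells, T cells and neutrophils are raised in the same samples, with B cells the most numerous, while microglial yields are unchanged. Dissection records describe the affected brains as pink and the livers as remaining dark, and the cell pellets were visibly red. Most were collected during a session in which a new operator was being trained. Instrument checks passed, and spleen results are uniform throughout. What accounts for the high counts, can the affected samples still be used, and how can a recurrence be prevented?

The high counts are almost certainly blood contamination from incomplete perfusion. Pink brains, dark livers and red pellets all indicate retained blood, and a mixed leukocyte increase led by B cells matches mouse blood. The extra cells are real NK cells that were inside vessels.

The affected samples should not be used for brain NK or other infiltrating leukocyte counts. Red cell lysis leaves the contaminating leukocytes behind, and subtracting an estimate is unreliable when the excess is this large. Microglial counts are probably usable if cleanly gated, and the spleen data stand. Apply exclusions to all animals using the dissection records, blind to group and NK count, and report the analysis with and without them.

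To prevent a recurrence:

1. Supervise the new operator until clearing is consistent. Under deep anesthesia, with the heart still beating, insert the needle only a few millimeters into the left ventricle, secure it and open the right atrium.

2. Deliver about 20 to 30 ml of cold PBS at 5 to 10 ml per minute through a bubble-free line, preferably by pump. Heparin at 10 U/ml helps prevent clots.

3. Check that the liver pales within the first minute, and reposition the needle if it does not. Swollen lungs or fluid from the nose suggest that the needle has entered the right heart or the pressure is too high.

4. Record liver, brain and pellet color, set exclusion criteria in advance, and retain B cells as a contamination indicator. Balance operators across groups.

If perfusion remains variable, or tissue localization is central to the study, inject about 3 µg of fluorescent anti-CD45 intravenously three minutes before euthanasia. Stain with a different CD45 fluorochrome after isolation and exclude cells carrying the injected label. A blood sample from each mouse should show nearly complete labeling, confirming that the injection worked.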